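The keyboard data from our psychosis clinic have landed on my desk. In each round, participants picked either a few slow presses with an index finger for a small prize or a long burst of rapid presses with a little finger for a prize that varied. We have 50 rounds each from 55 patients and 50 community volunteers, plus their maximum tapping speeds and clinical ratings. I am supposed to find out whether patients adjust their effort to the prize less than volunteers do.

A shallow patient curve could have two sources. Patients might generally respond less to prizes, or a subset might pick the long burst in every round. With tapping, just as with grip, an always-hard share p gives a mean of p + (1 − p)f, where f is everyone else's rate. If that share is a few times larger in patients, they can look more industrious for small prizes while the rest's shortfall at big prizes disappears. I cannot count on Gaussian random effects to separate these explanations.

I don't know that our clinic has this imbalance, as findings differ across labs. I will plot each person, count always-hard and always-easy choosers separately, and compare groups by Fisher's exact test.

I am naming the full-sample mixed logistic model as primary now, and will repeat it unchanged without those people. Both versions get group contrasts and intervals at each prize and for largest minus smallest. Exclusion shifts means by construction, so any disagreement gets written up as two results, covering how many are inflexible and how the others behave. I will also compare flagged and unflagged people on tapping speed and symptoms, allowing for diagnosis, since the burst may simply have been easy for them.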